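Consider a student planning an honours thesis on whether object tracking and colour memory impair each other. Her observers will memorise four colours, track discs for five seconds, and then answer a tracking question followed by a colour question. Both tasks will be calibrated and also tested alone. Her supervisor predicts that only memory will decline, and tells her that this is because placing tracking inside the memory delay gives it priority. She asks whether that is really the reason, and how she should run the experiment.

The supervisor's explanation is possible but unsettled. In this sequence memory does suffer while tracking often shows no cost, despite calibration and being reported first. Nesting may favour tracking, or designs that start both tasks at once may add competition during encoding.

To test for mutual interference, she should start the tasks together, display both probes together, and only afterwards ask one question, chosen at random. Compared with single-task blocks using identical displays, both tasks then suffer. She should report such costs as general interference and leave shared storage out of her claims.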